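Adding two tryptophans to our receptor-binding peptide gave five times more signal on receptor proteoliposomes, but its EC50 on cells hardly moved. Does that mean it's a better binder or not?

Probably not. Tryptophans favour the membrane interface, so the extra signal may simply be peptide partitioning into bare lipid, which a cell's carbohydrate coat probably shields. They can also promote aggregation, and will directly inflate any readout based on intrinsic fluorescence.

Titrate both peptides against proteoliposomes and matched receptor-free liposomes, with and without excess of a known competitor for the site. Compare Kd values from the displaceable signal, since signal height alone isn't affinity. Spin the stocks first and recheck concentrations with the new extinction coefficient. If background overwhelms the measurement, compare how well each displaces a labelled, water-soluble ligand. You could also mimic the coat with about 3 mol% DSPE-PEG2000, but a small peptide may slip through, so check on receptor-free liposomes.

A real gain remains possible, because EC50 also depends on efficacy and receptor reserve, and albumin can sequester hydrophobic peptides. If the specific Kd does improve, repeat the cell assay serum-free in low-binding plastic.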